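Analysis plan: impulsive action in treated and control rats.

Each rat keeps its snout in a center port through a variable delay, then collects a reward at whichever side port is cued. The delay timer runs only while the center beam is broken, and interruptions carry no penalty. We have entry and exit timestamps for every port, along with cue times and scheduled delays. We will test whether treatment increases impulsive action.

Rats abandon early responses several times as often as they finish them, so reward-port entries alone can miss an impairment. We will therefore score two primary outcomes. A pre-cue withdrawal followed by a quick return, with no side visit, is a premature initiation. One reaching a reward port before the cue is a false alarm. Each rat's counts will be divided by its trials, allowing several events per trial. We will compare groups separately at predefined short and long holds, since easy trials can dilute differences, and report both outcomes.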